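Living cells react to being prepared, and their reaction can be mistaken for their nature. Plant biologists meet this when they use bacteria to carry reporter genes into cotton seedlings. The strains that give more signal, for reasons unknown, also provoke more wound-response transcription. A stretch of DNA that seems to drive normal expression may really be answering the infection. Any step chosen to improve a readout can also alter the biology being read.

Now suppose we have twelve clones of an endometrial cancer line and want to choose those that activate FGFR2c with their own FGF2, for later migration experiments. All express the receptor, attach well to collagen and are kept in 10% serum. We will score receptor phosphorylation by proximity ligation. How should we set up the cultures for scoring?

Ask which step we would adopt purely for a better readout. For the botanist it is the vigorous strain, and for us it would be overnight starvation, to lower background. The likeness goes no further than that: infection adds a response, whereas starvation can remove one. In an endometrial line it can reduce FGF2, which is probably why basal phosphorylation drops. We might discard the very clones we want.

A positive control won't warn us, because starvation can conceal the loop while leaving added FGF2 effective. So score the clones after 16 hours in fresh 10% serum, with sister wells in 0.5% for comparison. Confirm that the signal falls after 30 minutes with the FGFR inhibitor infigratinib at 300 nM. Labs using other cells get mixed results with starvation, so stain every clone for its own FGF2 in both media, and accept a starved negative only where the ligand is preserved.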